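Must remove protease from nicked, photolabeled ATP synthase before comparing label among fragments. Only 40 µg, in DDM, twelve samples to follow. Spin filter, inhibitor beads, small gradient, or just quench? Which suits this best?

Just quench, assuming the fragments are going onto a gel. You only need the protease dead, and with 40 µg and twelve samples, any separation adds uneven losses and time for further cutting.

For trypsin or another serine protease, I would do this:

1. Stagger the digests so that each gets exactly the same time.

2. Stop with fresh PMSF at 1 to 2 mM (5 mM for proteinase K), or AEBSF at 2 to 4 mM, and leave for 10 minutes on ice.

3. Add TCA to 10%, leave for 20 to 30 minutes on ice and spin for 15 minutes at full speed. This matters because surviving protease rapidly attacks proteins as SDS unfolds them. For only a few micrograms per tube, add 0.02% deoxycholate first as a carrier.

4. Rinse once with cold acetone, dry briefly and dissolve in sample buffer at 37 to 50 °C, since boiling aggregates subunits a and c. Subunit c can partly dissolve in organic solvent, so check the rinse the first time, or omit it and neutralize with Tris base if c carries your label.

Before committing all twelve, run one control with inhibitor added before the protease, which should look undigested. Also split one quenched digest, processing half immediately and half an hour later. Matching patterns show that the stop holds. Include a protease-only lane so you don't mistake its bands for fragments, and normalize label to the protein in each band.

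If you need the complex native, inhibitor beads are the best of the other options. Use a small bed equilibrated in DDM buffer, rinse it once and add soluble inhibitor to what you recover. A gradient is worthwhile only if you need to know which fragments remain assembled. In that case, run every fraction and the pellet beside unfractionated digest, because a nicked complex may shed labeled fragments in detergent yet sediment almost normally, so the peak alone could undercount them. I would skip the spin filter, which clears protease incompletely, can concentrate DDM and loses scarce protein on the membrane.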